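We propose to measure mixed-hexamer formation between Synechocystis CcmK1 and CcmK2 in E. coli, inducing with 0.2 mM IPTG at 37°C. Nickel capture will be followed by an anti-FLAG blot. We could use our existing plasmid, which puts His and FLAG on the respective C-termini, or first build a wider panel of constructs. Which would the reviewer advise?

The proposal lets a single tagged design speak for the native proteins, which can mislead when an attachment upsets folding or contacts. A tag fused directly to a light-driven pump's tail, for example, can silence its current.

For that to matter here, these subunits would have to tolerate their tags poorly. Their relatives CcmK3 and CcmK4 do: C-terminally tagged CcmK4 appears to be proteolysed, and same-end tags weaken the signal, so that pair is best studied with N-terminal His on CcmK4 and C-terminal FLAG on CcmK3.

However, the applicants are using Synechocystis CcmK1 and CcmK2, for which two C-terminal tags are known to work. A position screen is worthwhile for untested pairs, and this pair is already settled. Use the existing plasmid, induce for three to four hours, and capture and blot as proposed.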